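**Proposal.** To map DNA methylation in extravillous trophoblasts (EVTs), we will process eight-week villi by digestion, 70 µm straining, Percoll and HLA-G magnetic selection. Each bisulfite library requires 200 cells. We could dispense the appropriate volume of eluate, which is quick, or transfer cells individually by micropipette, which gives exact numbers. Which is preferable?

**Review.** Dispensing by volume assumes that everything a selective reagent collects is the same thing. Yet specificity extends only to the alternatives against which it was tested. Primers considered exclusive to one diatom genus also amplify another in Arctic water, adding a false species to the count.

Here the extra material is syncytiotrophoblast, the villous covering. Each fragment brings 5–15 nuclei, so even a few would pull your methylation estimates toward syncytial values.

These fragments persist through straining, Percoll and HLA-G selection. They stain weakly for the marker, although they may also simply lodge in the column. Choose the micropipette, and use it to select by size. First measure both populations in a Hoechst-stained aliquot under the microscope. Then collect only small mononucleated cells for lysis, leaving the multinucleated bodies of about 25–80 µm behind.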